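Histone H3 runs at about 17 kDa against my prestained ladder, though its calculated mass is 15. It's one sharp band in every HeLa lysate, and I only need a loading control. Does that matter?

No, that's normal. Histone H3 routinely runs at about 17 kDa, and many antibody datasheets list that as its observed size. Histones are small and very basic, so they migrate a little more slowly in SDS gels than their mass predicts. Prestained markers also give only approximate sizes, which shift with the gel and buffer system. One sharp band there in every HeLa lysate is just what you want.

For a loading control, what matters is that the signal tracks the amount loaded. H3 is abundant and saturates easily, so if you plan to quantify, run a twofold dilution series once, from about 20 down to 2.5 micrograms of lysate, and check that your usual load is in the linear range. If your target needs a heavier load, normalize to a total protein stain instead.

Keep the lysis consistent too, because H3 can be lost with the chromatin pellet when you clear a lysate. Sonicating before the spin or lysing directly in SDS buffer avoids that. If your bands are already even, carry on as you are.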